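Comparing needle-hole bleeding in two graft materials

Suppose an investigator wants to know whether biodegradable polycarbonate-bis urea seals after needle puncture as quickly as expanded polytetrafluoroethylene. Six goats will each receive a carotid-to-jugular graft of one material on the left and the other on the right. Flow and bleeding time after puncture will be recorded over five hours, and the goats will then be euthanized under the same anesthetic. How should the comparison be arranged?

Use the paired design, with both materials in every goat. Blood pressure and clotting vary among animals, and comparing two grafts within one animal removes much of that variation while using fewer goats.

Bilateral neck grafting does need more thought when goats are to recover. Some goats living with such grafts develop narrowing of both jugular veins and swelling of the brain within about four weeks, and must be euthanized. Because experience differs among laboratories, investigators doing survival work should check their own animals by weekly jugular ultrasound and daily neurological observation. Here, however, the goats never wake, and the experiment ends after five hours, before that narrowing can develop.

Proceed in the ordinary way.

1. Randomly assign three goats to receive the biodegradable graft on the left and three to receive it on the right. Balance the order of implantation as well.
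2. Use the same graft diameter, length and suturing technique on both sides, and the same anesthetic and anticoagulant regimen in every animal.
3. Once both grafts are open and the circulation is stable, record arterial pressure and the flow through each.
4. Puncture the grafts at matched times, using the same needle gauge and angle and alternating which goes first. Apply uniform compression, and time the bleeding to a predefined endpoint.
5. At five hours, record the final flows, euthanize the goat without allowing recovery, and inspect the puncture sites.
6. Average the bleeding times for each graft, then subtract the control average from the test average within each goat.
7. Report the mean of the six differences with its 95% confidence interval, mean ± 2.57 × s/√6, where s is the standard deviation of those differences.

The goat is the experimental unit, so repeated punctures improve each estimate without increasing the sample size. Graft both sides in all six animals as planned.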